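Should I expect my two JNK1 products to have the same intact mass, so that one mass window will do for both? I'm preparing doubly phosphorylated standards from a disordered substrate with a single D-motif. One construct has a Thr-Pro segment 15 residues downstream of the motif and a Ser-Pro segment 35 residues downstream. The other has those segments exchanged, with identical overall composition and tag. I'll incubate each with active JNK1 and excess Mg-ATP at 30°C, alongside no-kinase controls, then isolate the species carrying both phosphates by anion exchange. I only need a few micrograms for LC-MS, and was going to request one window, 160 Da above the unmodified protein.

Intact mass depends on which atoms are present, and exchanging two segments changes only their order. With the same composition and tag, your unmodified constructs are isomers. Phosphorylation adds HPO3, about 79.97 Da, whether the hydroxyl belongs to serine or threonine, so two phosphates add about 159.93 Da to each. The products are therefore isomers too, with the same isotope envelope.

Where the exchange could matter is in the kinetics. JNK1 docks on the D-motif, and how readily it reaches a site can depend on the spacing, as well as on the acceptor residue and its neighbours, though results differ between labs on how much each matters. One construct might accumulate the doubly phosphorylated form more slowly, or pass through a different singly phosphorylated intermediate. That would be a concern if you were comparing rates or assuming complete conversion, but you are isolating the species with both phosphates and need only a few micrograms. Unequal conversion would change how much you collect without changing its mass.

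Some singly phosphorylated material could carry over from the anion exchange, and an extra phosphate elsewhere is conceivable with a long incubation. Those would be different species, about 80 Da to either side, so they give you no reason to move the window for the one you want. Similarly, sodium or magnesium adducts would add satellite peaks without shifting the parent. Processing of the initiator methionine should be the same in both, since the swap is internal, and your no-kinase controls already supply the actual unmodified mass to count from.

The two products might elute at slightly different times or favour different charge states, because sequence order can affect both. Neither alters the deconvoluted mass. Intact mass also cannot tell you which construct is which, but you are preparing them separately, so you will already know.

Yes, expect the same intact mass, and request the single window centred 160 Da above the unmodified protein, as you planned.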